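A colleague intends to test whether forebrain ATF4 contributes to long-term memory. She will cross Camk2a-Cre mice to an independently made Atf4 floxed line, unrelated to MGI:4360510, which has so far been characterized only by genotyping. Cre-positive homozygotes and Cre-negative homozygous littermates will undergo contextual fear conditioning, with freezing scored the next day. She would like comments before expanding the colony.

The plan assumes that the floxed gene works normally until Cre arrives, and genotyping cannot show that. With MGI:4360510, homozygotes from at least one colony lack detectable ATF4 induction in injured dorsal root ganglia without any Cre. Her allele may be perfectly sound, since that defect does not extend to all floxed alleles. If it were impaired, however, similar freezing in two deficient groups could be misread as evidence that memory does not need ATF4.

She should first blot hippocampal ATF4 in about three Cre-negative homozygotes and three wild-type littermates. Resting ATF4 can be hard to detect, so she needs samples with and without an inducing stimulus. Treating acute slices with thapsigargin is one option to try, with eIF2α phosphorylation as independent confirmation of the stress. Wild types must give a clear band, because two blank lanes establish nothing.

If homozygotes match, she can confirm loss after Cre and run her design. If their band is faint or missing, she should keep wild-type controls and use forebrain knockdown or a validated allele. I recommend holding the expansion until that blot is read.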